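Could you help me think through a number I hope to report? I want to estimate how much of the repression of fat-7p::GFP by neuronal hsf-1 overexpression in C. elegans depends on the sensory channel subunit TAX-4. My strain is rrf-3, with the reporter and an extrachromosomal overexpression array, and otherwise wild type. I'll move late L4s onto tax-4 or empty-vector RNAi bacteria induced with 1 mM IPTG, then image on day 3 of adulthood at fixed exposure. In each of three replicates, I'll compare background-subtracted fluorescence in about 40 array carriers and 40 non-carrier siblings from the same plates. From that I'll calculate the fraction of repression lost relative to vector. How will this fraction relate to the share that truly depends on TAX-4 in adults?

Let's ask what feeding RNAi relies on. It works well in tissues such as gut and epidermis, which import double-stranded RNA through SID-1. TAX-4 acts in ciliated sensory neurons, and most neurons import that RNA poorly. The rrf-3 mutation strengthens silencing and helps with some neuronal genes, but it does not supply the missing uptake route.

We are also starting at late L4, when the channels are already in the cilia. RNAi only stops replacement, so existing protein must decay within about three days. These limits compound. As a rough illustration, if we halve the message and half the protein turns over, about 75% of TAX-4 remains, which could support nearly normal signalling. Even complete dependence could then give us almost no loss of repression.

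Could rrf-3 also silence the array or reporter? It can enhance transgene silencing, but our vector and sibling comparisons handle a shared effect, provided repression is still clear on vector. They cannot reveal failed tax-4 knockdown.

We should therefore expect our fraction to underestimate the true adult share, probably severely, and it may be near zero. We should not report it as that share or read a negative result as independence. For the adult number, we would tag endogenous TAX-4 with an auxin-inducible degron, express neuronal TIR1, add auxin from late L4 and confirm depletion, keeping the same sibling comparison. Neuronal SID-1 expression would improve RNAi but leave existing protein, while a tax-4 null would test overall dependence, including development.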